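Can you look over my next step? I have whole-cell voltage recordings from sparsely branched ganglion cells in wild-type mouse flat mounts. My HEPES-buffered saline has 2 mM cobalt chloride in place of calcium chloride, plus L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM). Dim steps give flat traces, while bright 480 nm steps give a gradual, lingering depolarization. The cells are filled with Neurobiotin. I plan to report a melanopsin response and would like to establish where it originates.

A hasty verdict that your blockade is inadequate would misread this experiment and cost you needless repeats. That concern belongs to retinas where synapses still release glutamate. There, 40 μM DNQX can spare GluK1 kainate signaling in the OFF pathway, and 1 μM ACET is added to suppress the resulting hyperpolarization and offset burst. Experience varies between labs, so test voltage before and after ACET if you return to normal calcium.

Replacing calcium with cobalt has already stopped the calcium-dependent release that carries rod and cone signals. Your interpretation stands, and you can continue as planned.

1. Quantify each response as the lower edge of the voltage trace in the last five seconds of light, minus its prestimulus level.
2. Show that it grows with brightness and takes many seconds to subside.
3. Stain for melanopsin and visualize the Neurobiotin.

A melanopsin-positive recorded cell supports an intrinsic origin. An unstained cell coupled to positive neighbors suggests relay through gap junctions, although weak melanopsin expression can escape staining.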